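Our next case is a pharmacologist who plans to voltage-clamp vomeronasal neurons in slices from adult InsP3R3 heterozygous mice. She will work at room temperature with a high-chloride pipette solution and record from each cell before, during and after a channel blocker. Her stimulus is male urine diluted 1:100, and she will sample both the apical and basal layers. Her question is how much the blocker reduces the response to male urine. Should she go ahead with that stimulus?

These currents arise when components of urine activate receptors on a neuron and open its transduction channels. About 40% of neurons respond, and at −70 mV you get only about 3 pA. That becomes a design problem when someone simply wants a sensory current to block and has picked urine out of habit. In these mice, that person could get several hundred picoamperes from responsive apical neurons with 10 nM of the sulfated steroid E1050.

But look at what she is asking. She wants the effect on the response to urine itself, across both layers. One steroid acting on a subset of apical cells cannot tell her that, however large its current. Urine is the right stimulus here.

She can help herself by holding at −100 mV, where urine currents are about five times larger, and averaging repeated pulses in each condition. She then calculates 1 − I(drug)/I(control) for each cell and confirms recovery on washout. So yes, she should go ahead with male urine.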